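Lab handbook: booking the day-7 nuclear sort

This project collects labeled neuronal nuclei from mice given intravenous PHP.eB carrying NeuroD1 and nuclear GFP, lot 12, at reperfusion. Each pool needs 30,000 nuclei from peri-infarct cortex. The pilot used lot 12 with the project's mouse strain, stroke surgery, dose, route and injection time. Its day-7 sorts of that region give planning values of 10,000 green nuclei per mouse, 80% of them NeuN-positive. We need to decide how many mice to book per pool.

Book four mice per pool, plus the usual allowance for losses, using the pilot values as they stand. Pilots can misidentify the expressing cells when a reporter-only vector substitutes for the therapy, or healthy animals substitute for injured ones, because cargo and injury can each shift expression. Here the pilot used the therapeutic lot in the same stroke model, so no additional mapping is needed.

1. Multiply 10,000 green nuclei by 0.8 to obtain 8,000 target nuclei per mouse. These are recovered counts, so they already reflect preparation losses.

2. Divide 30,000 by 8,000 and round 3.75 up to four mice, because rounding down would leave the pool short.

3. Add spare animals according to our surgical records, since some mice will not reach collection and individual yields vary.

4. Keep the pilot's dosing, dissection, collection day and gates, because the estimate applies to those conditions.

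5. Sort the GFP-positive, NeuN-positive nuclei and log each yield, so that a failed injection or poor preparation is noticed before libraries are made.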